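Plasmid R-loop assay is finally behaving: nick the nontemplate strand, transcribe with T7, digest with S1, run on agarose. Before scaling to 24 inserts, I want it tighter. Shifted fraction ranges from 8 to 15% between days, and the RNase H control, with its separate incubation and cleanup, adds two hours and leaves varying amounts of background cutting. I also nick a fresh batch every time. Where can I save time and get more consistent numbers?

I would nick one large batch and move RNase H into the transcription reaction, which removes the separate incubation and cleanup.

Your current control may be creating its own background. The nick gives the displaced strand a free end, and if that strand folds into hairpins instead of reannealing after RNase H, S1 can cut the exposed template. That cutting may vary with the insert and the delay before S1. Removing hybrids as they form should limit this. Start with 5 units per µg of DNA, and compare both versions on one insert before scaling up, checking hybrid removal by loss of the S9.6 antibody supershift.

For each plasmid, nick enough for the whole study, confirm that the supercoiled band is gone, purify, and freeze single-use aliquots. Transcribe from a master mix for a fixed time, then stop with EDTA. Free RNA competes for S1, and yields will differ between inserts, so give every sample the same RNase T1 treatment and one bead cleanup. Titrate S1 once, choosing a dose that spares nicked, untranscribed DNA, since it also cuts opposite nicks. Measure the shifted fraction before S1, which removes the slow smear. If the shift is clear after T1 alone, you can screen without S1.

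Stain after running, and include a reference insert on every gel. If day-to-day variation persists, split one transcription into three workups. Agreement points to transcription as the source, while scatter points to digestion or quantification.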